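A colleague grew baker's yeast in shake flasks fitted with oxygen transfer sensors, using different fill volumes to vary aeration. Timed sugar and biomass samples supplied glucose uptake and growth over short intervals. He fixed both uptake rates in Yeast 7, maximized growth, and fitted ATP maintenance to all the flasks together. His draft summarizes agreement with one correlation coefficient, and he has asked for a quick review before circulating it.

The maintenance fit should be redone after correcting the network. Fuller flasks transfer less oxygen per volume, pushing the glucose-to-oxygen uptake ratio up. Under those conditions, Yeast 7 gains unrealistic growth from a loop involving r_1117, an unsupported mitochondrial aspartate transporter. His fitted maintenance may be absorbing that error at the expense of the better-aerated flasks, and a high correlation would not rule this out.

He should restore the original maintenance value, keep both uptake constraints, and give r_1117 bounds of (0, 0) for every flask, preserving the separate aspartate-glutamate exchanger. Plotting predicted minus observed growth against the uptake ratio, before and after the edit, will show whether the excess shrinks where expected.

Any remaining overshoot at high ratios calls for parsimonious FBA on the worst interval: hold growth at its optimum and minimize summed absolute fluxes. He should examine unusually large exchanges and cycles carrying far more flux than glucose uptake, verify their protein assignments, and disable unsupported reactions individually, recalculating every flask. He can then refit maintenance and add slope and residuals to the draft.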